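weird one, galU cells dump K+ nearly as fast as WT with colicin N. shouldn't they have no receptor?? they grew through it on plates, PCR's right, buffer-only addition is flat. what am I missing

Most likely they still have some receptor. GalU only supplies UDP-glucose, while WaaG attaches the first glucose to the LPS core, and a galU deletion can be leaky. With about a million LPS molecules per cell, a small glucosylated fraction could be plenty for colicin N. Growth and efflux can rank mutants differently, for reasons that aren't fully clear, so your plates don't guarantee a flat trace.

Run waaF and waaG deletions beside galU and wild type, at about 100 colicin molecules per cell for seven minutes. waaF is the safest negative control, and waaG works for short runs, though its growth is partly sensitive. If both match their untreated traces while galU responds, switch controls. Residual receptor is the likely explanation but unproven, so compare galU and waaG LPS by silver-stained gel or mass spectrometry before concluding anything about the glucose.

If they respond too, titrate. With enough colicin, weak binding can be sufficient, and a single pore drains a cell quickly, so rates saturate. Use matched densities and tenfold dilutions over three or four logs, comparing lag and initial rate as a fraction of total releasable K+. Work where only the negative controls drop out.

Next is cell preparation. Rough mutants have fragile outer membranes, and washing and holding without divalent cations may let colicin in, even with a flat buffer trace. Compare your usual prep with fresh mid-log cells washed once gently, without vortexing or EDTA, in buffer containing 1 to 5 mM Mg2+ and about 100 mM NaCl. Treat wild type identically, and avoid high salt, which blocks colicin N binding to LPS.

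Less likely is something in the stock, such as detergent. Unless your blank was the actual dialysis buffer, try that or the spin concentrator flow-through, and dialyse again if it causes release. Also add colicin to buffer without cells, where K+ carryover will show as an instant step.

While you're there, plate survivors from the electrode vessel, treating with trypsin first to destroy free colicin. Killing would confirm that galU really is sensitive under those conditions. ompF or tolA cells should also stay flat, and if they leak, suspect the prep or stock.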